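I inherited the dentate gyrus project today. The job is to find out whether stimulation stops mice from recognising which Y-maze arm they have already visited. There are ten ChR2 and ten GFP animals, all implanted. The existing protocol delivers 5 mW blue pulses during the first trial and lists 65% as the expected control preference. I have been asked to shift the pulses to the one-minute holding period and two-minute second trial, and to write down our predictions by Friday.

A rushed prediction would put GFP at 65% and ChR2 at 50%, when both could land at 50%. That baseline belongs to first-trial light. Pulses continuing through holding and scoring can wipe out preference without any opsin, perhaps by drawing attention away from the arms. I will pencil in 50–55% for GFP.

What does that do to ten per group? For 80% power at two-sided 5%, I need about 16 × SD²/D². Assuming an SD of 10 and total loss of preference, controls at 55% give D = 5, or 64 mice per group. Controls at chance give me nothing to measure.

Support for this effect is slim, and our rig might escape it. I will cover the ferrules, familiarise the mice with flashing outside the maze, and try separate tethered, opsin-free groups with the laser off, on in trial one, and on through holding and trial two. Only clear preference in that last group justifies continuing, with numbers recalculated from it. Failing that, I will propose object recognition, noting that it asks a somewhat different question.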